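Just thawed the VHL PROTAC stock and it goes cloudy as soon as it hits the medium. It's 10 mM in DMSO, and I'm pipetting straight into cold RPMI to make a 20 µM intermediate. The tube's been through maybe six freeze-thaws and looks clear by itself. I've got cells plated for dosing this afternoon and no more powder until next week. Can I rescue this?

Yes, very probably. A clear stock that clouds in medium is most likely precipitating on dilution, since many VHL PROTACs are poorly soluble at 20 µM in cold RPMI. Six freeze-thaws are unlikely to have ruined it. Discard the cloudy intermediate, because filtering or spinning it leaves an unknown dose.

For this afternoon, I'd do the following:

- Warm the closed stock tube to 37 °C for five minutes, vortex, and sonicate briefly in a bath if you can. Spin it and check for a pellet.

- Skip the aqueous intermediate and make your dilutions in fresh, dry DMSO at 1,000 times each final concentration. For a 1 µM dose, that means 1 mM.

- Add 1 µL per mL to complete medium at 37 °C, mixing immediately. Serum helps keep these compounds dissolved, so use your usual 10% FBS if the assay permits.

- Swap this onto the cells promptly. For suspension cells, make it at twice the final concentration and add an equal volume. Match the DMSO at 0.1% in every well.

First, test your top concentration in a cell-free well beside a DMSO control. Look under the microscope immediately and after 30 minutes at 37 °C. If you see no crystals or droplets, go ahead.

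If it still precipitates, lower the top dose or raise the DMSO to 0.2 to 0.5% if your cells tolerate it. Many PROTACs work at or below 1 µM, and higher doses can lose activity through the hook effect anyway.

A pellet in the stock would suggest that the DMSO has absorbed water. In that case, dilute the whole tube to 5 mM with dry DMSO, then warm and sonicate again. Include a dose that has worked before so you can confirm activity, and freeze the remainder in single-use aliquots.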